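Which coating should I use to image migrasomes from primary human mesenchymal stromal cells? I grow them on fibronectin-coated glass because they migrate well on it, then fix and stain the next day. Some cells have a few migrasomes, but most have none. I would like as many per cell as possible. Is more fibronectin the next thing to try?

Try poly-L-lysine at 5 µg/cm² instead, and fix at about 24 hours. These cells also make migrasomes while sitting still, on fibres left as their edges pull back, so choosing a surface for migration overlooks a source. Poly-L-lysine tends to yield more per cell than fibronectin, laminins or collagen IV, probably because it holds fibres more firmly. The evidence is limited to marrow-derived cells and is thin, so run fibronectin alongside at the same dose. Count all around each cell and check that the median is higher in three independent experiments.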